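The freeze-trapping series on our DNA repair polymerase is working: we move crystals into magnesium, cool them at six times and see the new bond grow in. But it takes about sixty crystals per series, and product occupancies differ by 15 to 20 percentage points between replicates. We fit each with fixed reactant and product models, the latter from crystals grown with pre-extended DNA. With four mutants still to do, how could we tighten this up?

My best bet is variation in crystal thickness, which changes how quickly magnesium arrives. Plot each crystal's deviation from the time course against thickness. If they correlate, use small, size-matched crystals. If whole series shift together, suspect pH, temperature or carryover: use one buffer batch, a temperature block, and a wash before a large magnesium drop.

Fitting could also contribute, since occupancy trades against B factor. Refine one dataset from several starting occupancies. If the answers diverge, use a common resolution cutoff, tie B factors to neighbouring atoms and make the occupancies sum to one. Check your product model against a soak long enough for omit maps to show complete reaction, because pre-extended DNA may lack pyrophosphate and sit differently from product formed in the crystal. If they differ, use the long-soak model, though this would mainly correct bias rather than scatter.

For the mutants, locate each half-time with three scouting times, then concentrate triplicates there, alongside a wild-type control.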